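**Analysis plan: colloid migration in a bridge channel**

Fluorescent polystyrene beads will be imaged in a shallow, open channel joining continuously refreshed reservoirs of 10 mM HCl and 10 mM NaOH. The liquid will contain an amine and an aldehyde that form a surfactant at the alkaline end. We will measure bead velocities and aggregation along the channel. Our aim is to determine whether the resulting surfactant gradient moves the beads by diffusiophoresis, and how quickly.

Movement away from the alkaline end will not, by itself, be assigned to the surfactant. In a millimetre-deep amine and aldehyde emulsion, opposed 2 M acid and base feeds generate vortices even when the product cannot form. Whether our channel behaves similarly is unknown, and its weaker solutions do not guarantee a still background.

We will therefore run three conditions: the full mixture, the mixture lacking amine, and the mixture lacking aldehyde. Reservoir concentrations, refresh rates, liquid depth and imaging height will be identical. Each condition will yield a map of flow direction, a mean bead speed over a fixed interval, and the fraction of beads in aggregates. Aggregation will be analysed as its own outcome, since it may need the product even if transport does not.

Motion that persists in the incomplete mixtures will be classed as background. An effect lost in only one will be linked to that precursor. A contribution from the surfactant would still leave its mechanism to be established. We will examine for surfactant diffusiophoresis only the drift that vanishes or falls clearly in both incomplete mixtures.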